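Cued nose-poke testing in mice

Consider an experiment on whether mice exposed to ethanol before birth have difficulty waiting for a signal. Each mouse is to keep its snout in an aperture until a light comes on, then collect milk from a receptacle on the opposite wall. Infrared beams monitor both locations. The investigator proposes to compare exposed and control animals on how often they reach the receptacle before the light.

That count overlooks animals that withdraw and come straight back. In rats whose withdrawals only pause the timer, heavy prenatal ethanol increases these events, most plainly at long holds, without a clear increase in premature reward entries. Mice may differ, so measure both. Excluding correction trials, count pre-cue returns with no receptacle visit per trial. Call them hold breaks, since they need not reflect impulsivity. Compare the two standardized exposure effects, allowing for litter, before declaring either more sensitive. For these mice, designate breaks and early entries as separate main outcomes.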